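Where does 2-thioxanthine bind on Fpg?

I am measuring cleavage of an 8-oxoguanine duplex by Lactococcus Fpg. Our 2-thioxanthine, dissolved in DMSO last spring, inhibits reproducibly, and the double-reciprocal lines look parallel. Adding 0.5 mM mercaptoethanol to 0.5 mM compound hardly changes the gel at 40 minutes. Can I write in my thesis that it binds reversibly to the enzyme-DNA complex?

Run that stock on LC-MS and retest with fresh, DMSO-free reduced compound before writing anything. In DMSO, 2-thioxanthine can form a disulfide that attacks Fpg's zinc-bound cysteines. Expect the pure thione to do nothing even at 400 µM.

Your observations don't establish reversibility. This irreversible inhibition can look uncompetitive, and one equivalent of thiol may slow the damage only twofold or less, which a 40-minute gel easily hides.

Watch the zinc leave instead. Mix 5 µM Fpg with 100 µM PAR, a zinc indicator, in EDTA-free buffer at pH 7.5. Add compound and read 500 nm for an hour against zinc standards containing compound. Fit zinc per enzyme to A(1 − exp(−kt)), comparing k with no reductant, 0.5 mM mercaptoethanol and 2.5 mM TCEP. Solvent, xanthine and enzyme-free wells should stay flat.

A climb towards one zinc per enzyme that tracks inactivation and is suppressed by TCEP points to oxidation. Confirm it by non-reducing mass spectrometry. Your reversible model needs retained zinc, unchanged mass and recovery on dilution.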